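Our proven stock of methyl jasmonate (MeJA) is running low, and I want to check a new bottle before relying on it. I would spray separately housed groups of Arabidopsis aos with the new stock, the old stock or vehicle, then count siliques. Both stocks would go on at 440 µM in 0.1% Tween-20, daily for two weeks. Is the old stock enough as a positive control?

Yes, it is. A MeJA control falls short when you are judging the activity of a conjugate, because even the active hormone jasmonoyl-isoleucine, sprayed as a homemade preparation, leaves aos essentially sterile while MeJA rescues it. Both of your bottles contain MeJA, however, and you are giving them at one dose by one route. Your control already matches your test.

Run the comparison as you describe. If the new bottle gives silique set like the old one and the vehicle plants stay sterile, put it into routine use.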